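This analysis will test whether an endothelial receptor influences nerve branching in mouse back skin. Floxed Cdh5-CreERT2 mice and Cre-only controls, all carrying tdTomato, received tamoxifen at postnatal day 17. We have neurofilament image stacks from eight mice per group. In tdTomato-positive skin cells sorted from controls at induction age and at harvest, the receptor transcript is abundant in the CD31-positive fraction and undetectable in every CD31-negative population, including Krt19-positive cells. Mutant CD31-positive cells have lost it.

Nerve changes in such mice arise from gene loss in cells that the driver recombines, and these include VE-cadherin-expressing perineurium as well as endothelium. When both express the receptor, either could alter branching, and a driver that separates them is needed. Here the labeled non-endothelial cells have no receptor transcript to lose, so no second driver is planned.

We will count branch points blind to genotype, average them within each mouse, and compare groups at matched hair cycle stages. A difference will be attributed to loss of the receptor from endothelium.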